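When a control differs from a treatment in two ways, the interesting difference tends to get all the credit. Consider a bacterial mutant given its missing metabolic gene under an arabinose switch. Arabinose alone can restore susceptibility to bacterial viruses, for unknown reasons. Only a control that receives the sugar without the gene exposes this.

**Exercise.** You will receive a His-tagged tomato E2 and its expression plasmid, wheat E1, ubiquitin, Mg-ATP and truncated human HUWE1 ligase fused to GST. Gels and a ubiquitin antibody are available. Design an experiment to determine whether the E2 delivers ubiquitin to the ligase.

**Solution.** Adding an enzyme also changes two things, supplying both material and catalysis, and either may cause an effect. The E2's chemistry matches the gene, and its physical presence matches the sugar. Presence may suffice, since a little evidence shows this ligase smearing with an unchargeable variant. Omission controls could therefore invent activity.

Because an E2-dependent smear does not demonstrate delivery, keep the protein and remove its chemistry. Prepare a folded mutant with alanine in place of the catalytic cysteine, and compare both forms at 2.5 µM alongside the omissions. In ligase-free reactions, check that only the wild type gains about 8.5 kDa, reversibly on reduction. Accept delivery if this thioester forms and only the wild type supports the smear.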